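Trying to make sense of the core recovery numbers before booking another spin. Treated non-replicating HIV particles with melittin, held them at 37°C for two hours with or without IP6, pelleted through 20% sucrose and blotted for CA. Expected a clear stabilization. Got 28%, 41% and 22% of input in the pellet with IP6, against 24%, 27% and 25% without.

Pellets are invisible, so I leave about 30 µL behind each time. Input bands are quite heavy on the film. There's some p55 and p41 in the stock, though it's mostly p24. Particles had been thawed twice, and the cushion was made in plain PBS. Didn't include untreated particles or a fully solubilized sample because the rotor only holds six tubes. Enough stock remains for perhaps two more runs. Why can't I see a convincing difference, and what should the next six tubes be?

Most likely, the assay is hiding the difference. The 30 µL left behind can contain soluble CA, heavy film bands make the percentages unreliable, and cores can fall apart in a cushion without IP6. Immature particles and any that escaped melittin will also pellet regardless, and two thaws may have damaged the mature cores. These numbers therefore don't rule out stabilization.

Before spinning, rerun any leftover samples beside a twofold input dilution series, preferably on a digital imager, and quantify only p24. Check your melittin dose too, since even one that supports reverse transcription may leave enough membrane to protect cores without IP6. The dose needed for pelleting is uncertain, but 10 µg/mL at 50 nM CA is a reasonable start, and more concentrated particles may need more.

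Then use one tube for untreated particles, one for particles fully solubilized in 1% SDS, two for melittin with IP6, and two for melittin alone. Use 100 µM IP6 in both the reaction and cushion for the plus tubes, and make all cushions in reaction buffer. Keep the two-hour incubation and spin at 4°C. Mark where the pellet should be, remove the sample layer, rinse the cushion surface, then drain fully and dissolve pellets in equal volumes of sample buffer. Save the top layers too.

Low untreated recovery points to damaged stock or pellet loss, while CA in the SDS pellet indicates carryover. If both melittin conditions resemble untreated particles, suspect incomplete permeabilization or too little decay, and use the last run for more melittin or a longer incubation. If both approach background, try 30 minutes. Aliquot the remaining stock at this thaw.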